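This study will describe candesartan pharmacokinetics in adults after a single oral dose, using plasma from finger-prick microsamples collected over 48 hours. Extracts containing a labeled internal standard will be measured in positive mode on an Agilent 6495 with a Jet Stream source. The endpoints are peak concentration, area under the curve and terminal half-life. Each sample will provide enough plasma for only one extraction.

Assay development will begin with 1 mM ammonium fluoride as the mobile phase additive. On at least one instrument of this configuration, the conventional 0.1% formic acid leaves most sartans with an [M+H]+ response about an order of magnitude lower. Such a loss would threaten the late samples that define half-life, and no extra plasma will be available to compensate.

Quantification limits of a few tenths of a ng/mL are expected for 2 µL injections of solvent standards. The plasma limit will be determined separately, since it need not fall in proportion to the signal gain.

Before participant samples are used, pooled blank extract will be spiked at 5–10 ng/mL and injected at 2 µL in triplicate with each additive. Column, gradient and source parameters will be identical, acquisition windows will be widened, and the system will be flushed between eluents. Area and signal-to-noise will be recorded for candesartan's weaker transition. Formic acid will be substituted only if fluoride gives no signal-to-noise advantage. Otherwise, validation and all study runs will use ammonium fluoride.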